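Seeing well-separated error bars, you might declare one protein simulation model superior to another. But if the bars come from repeated runs of a single protein, they contain none of the variation between proteins, and that can be larger than the gap you are admiring.

Now consider how a bacterial gene's expression changes with growth rate. One dataset gives an upward slope and another a downward one, perhaps from noise, perhaps from real regulation. In both fields, looking within one case tells you little about the variation between cases.

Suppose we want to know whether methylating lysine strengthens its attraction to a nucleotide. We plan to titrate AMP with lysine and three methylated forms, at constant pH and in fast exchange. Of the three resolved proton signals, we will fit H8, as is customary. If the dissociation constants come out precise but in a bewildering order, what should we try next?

Notice where that precision would come from. H8 is our one protein, our one dataset. More additions might tighten its fit while H2 still gave the opposite order, and we could end up inventing chemistry to explain our choice of peak. The resemblance is only one of logic, since we don't know why such protons disagree.

So fit each proton and look at the curves. Extreme constants often come from shifts that are small or nearly straight. If that describes your outliers, fit a common Kd for each compound, rank those, and show the scatter among protons. If big shifts that reach a plateau conflict, report them individually. Next, take away each proton in turn and see which orders remain. Pooling has yet to be validated for amino acids binding nucleotides, so confirm any methylation effect by an independent technique before publishing it.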